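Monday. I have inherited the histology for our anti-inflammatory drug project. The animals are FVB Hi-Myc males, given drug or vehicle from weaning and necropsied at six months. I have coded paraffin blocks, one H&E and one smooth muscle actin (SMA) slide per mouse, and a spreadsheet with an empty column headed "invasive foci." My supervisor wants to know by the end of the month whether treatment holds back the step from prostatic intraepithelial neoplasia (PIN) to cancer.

What would justify an entry in that column? I could count glands without muscle, but in these mice the muscle goes before the basal cells do. A cribriform gland can be almost bare and still be in situ. I might end up reporting an effect on muscle loss as an effect on cancer.

So I need p63 or keratin 5, cut adjacent to fresh H&E and SMA sections. A luminal keratin would label both PIN and carcinoma and settle nothing. Benign glands will tell me whether the basal stain worked. Until it arrives, anything I count is only "suspected invasion."

SMA will show me which edges to examine for flattened basal cells. If the atypical cells are columnar and polarized, with an open lumen and a mostly intact basal layer, I'll write PIN. If they pile up, lose polarity and bridge the lumen, but keep some basal cells and stay out of stroma, I'll write cribriform PIN. Small nests pushing into stroma through muscle gaps will be apparent microinvasion, with basal status noted. I'll reserve unequivocal carcinoma for glands infiltrating stroma or fat with no basal cells, checked on a second level. Those last two need separate columns.

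I also mustn't hunt by ugly nuclei. Atypia is strong in PIN, eases in cribriform lesions and eases further in the buds they produce, returning in larger tumors. Lymphocytes are a hint at most. Nkx3.1 may rebound, though reports conflict, and MYC may fall, so neither gets a vote.

Hi-Myc runs through the stages faster than Lo-Myc, so I can't borrow the slower line's twelve-month timing for microinvasion as my sanity check.

All this rests on description, without validated size cutoffs or error rates. I'll first read a few cases with and without p63, see how often I overcall, and freeze my rules.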